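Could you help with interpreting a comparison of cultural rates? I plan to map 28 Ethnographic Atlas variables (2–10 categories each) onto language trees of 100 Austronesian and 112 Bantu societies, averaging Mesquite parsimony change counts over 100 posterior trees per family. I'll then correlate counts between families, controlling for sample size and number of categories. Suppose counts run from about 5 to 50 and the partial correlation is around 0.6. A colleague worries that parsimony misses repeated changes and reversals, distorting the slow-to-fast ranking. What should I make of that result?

If this comparison misled me despite the controls, I would look first at the conversion of changes into counts. Parsimony does miss reversals and repeats, increasingly so for fast traits. But 5 to 50 changes on roughly 200 branches is a wide spread. The slow traits should be counted fairly well, while the fastest approach saturation and bunch together. That can swap neighbours, but to overturn the ranking, fast traits would routinely have to score below slow ones. Compression alone won't do that, nor will it create agreement between families from unrelated rates.

What else could both families share that my controls can't see? A trait's count cannot exceed the number of societies outside its commonest state, so lopsided variables score low regardless of category number. To explain the whole correlation, though, that lopsidedness would have to be shared and largely unrelated to how often traits change. Some may come from Atlas coding, but slow change itself keeps related societies in their ancestral state, and a trait that seldom leaves its usual state really does undergo few changes. Comparing counts with those from shuffled tips would flag the variables near their ceiling.

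I would therefore read 0.6 as good evidence that traits which change often in Austronesian societies also tend to change often in Bantu ones, with a rough 95% interval of 0.3 to 0.8 if the variables are reasonably independent. Your colleague's concern limits fine rankings at the fast end and claims about absolute rates, but the broad slow-to-fast ordering should stand.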